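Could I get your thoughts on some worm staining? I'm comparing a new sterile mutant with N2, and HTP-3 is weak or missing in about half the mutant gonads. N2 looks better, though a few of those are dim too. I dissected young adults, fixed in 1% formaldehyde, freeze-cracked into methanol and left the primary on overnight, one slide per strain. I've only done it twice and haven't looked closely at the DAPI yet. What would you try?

I'd repeat it with both strains on the same slide and a control co-stain. Dim gonads in N2 make uneven permeabilisation or fixation my first suspect, and with one slide per strain, a poorer crack could look like a phenotype. The mutant may still have a real defect on top of that.

First, though, look at the DAPI on the slides you have. Compare bright and dim gonads for size, transition zone crescents and thread-like pachytene chromosomes. Normal pachytene nuclei without HTP-3 suggest a staining problem or an axis defect. Tiny gonads, or ones containing only mitotic-looking nuclei or sperm, may simply lack the stages that stain strongly. Good DAPI doesn't prove that antibodies got in, and you should only score fully extruded gonads.

For the repeat, pick L4s and dissect 20 to 24 hours later, as sterile mutants are easy to misjudge by age. Put the strains in neighbouring drops, or mix them if you can tell them apart. Time the 1% formaldehyde to five minutes, wick until the coverslip gently flattens the gonads, freeze fully and crack straight into methanol at -20°C. Keep the overnight primary, under Parafilm in a humid box. Add a reliable antibody from another host species, ideally against a nuclear protein such as a histone.

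Image at least 20 gonads per strain at identical settings, in three independent preparations. If both antibodies are dim together, it's technical, so try a shorter fix and 10 minutes in 0.5% Triton X-100. If only HTP-3 is dim in both strains, try a fresh aliquot and a dilution series. If the co-stain is bright and HTP-3 is weak only in the mutant, believe it, and stain for HIM-3 and SYP-1 to see how axes and synapsis are affected.

Should the staining stay patchy, crossing in a tagged HTP-3 lets you look without antibodies.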